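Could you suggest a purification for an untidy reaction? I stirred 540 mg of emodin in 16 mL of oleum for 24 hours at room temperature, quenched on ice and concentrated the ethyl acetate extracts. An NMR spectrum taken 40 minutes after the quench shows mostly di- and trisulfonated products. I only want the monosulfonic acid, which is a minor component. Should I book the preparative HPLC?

Hold off on the booking, because most of that mixture should turn into your product today. Sulfonation is reversible, and once out of oleum, di- and trisulfonated emodin lose their extra groups in about three hours under the conditions below. Arguments from activation and crowding might suggest that a disulfonated isomer would persist, but essentially only one monosulfonic acid remains. Separating now would throw away its precursors.

1. Keep your existing spectrum as the starting point, labeled with its time since the quench. It describes only that moment.

2. Leave the residue unneutralized and skip rigorous drying. Leftover acid and water probably drive the hydrolysis, although their roles and that of the solvent have not been tested separately.

3. Stir all of the crude in acetonitrile/hexane at room temperature. This is the step that determines your yield. Include a known amount of an inert internal standard in your analysis, starting with a sample now.

4. Record spectra after one and three hours. Sample both liquid layers and any solid, since a compound that has changed phase can look as though it has reacted.

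5. Divide a resolved integral I for each species by its proton count n, and calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Check against the standard that the amount of monosulfonic acid really rises. Watch for emodin itself, which would mean that the loss has gone too far.

6. When the polysulfonated signals have vanished, run a silica column in 10:1 ethyl acetate/ethanol. You can reasonably plan on about three quarters of the theoretical yield.

7. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00. Locate the sulfonic acid group by two-dimensional NMR, because directing effects alone do not establish its position.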